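When is a blank really a treatment? Artificial saliva is used to carry product extracts onto oral cells. Even a recipe containing only salts can sharply raise the inflammatory signal IL-8 in monolayers, while the cells remain viable. The reason is unknown, but an extract's effect can disappear against that background.

D-serine is similarly deceptive. Yeast cannot use it in place of the nutrient L-serine, so it seems a safe control in survival experiments. At high doses, though, it also lengthens life by an unknown route, making L-serine's benefit look smaller. Each blank produces some of the very response being sought.

**Exercise**

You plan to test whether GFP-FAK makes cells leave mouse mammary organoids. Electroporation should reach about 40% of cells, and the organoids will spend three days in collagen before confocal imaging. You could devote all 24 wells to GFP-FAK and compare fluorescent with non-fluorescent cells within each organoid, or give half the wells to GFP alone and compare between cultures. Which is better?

**Solution**

The first design assumes that something touching the treated material stays unaffected. If it responds too, its response is deducted from the result. Non-fluorescent cells correspond to the saliva and the D-serine: they seem to lack the active ingredient, yet share junctions and medium with cells that have it.

In squamous carcinoma spheroids partly transfected with GFP-FAK, most escapers are reporter-negative, possibly through an effect on neighbours. That evidence is mainly qualitative, and in mammary organoids it is only grounds for suspicion.

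Choose the second design, because a phenotype concentrated in negative cells would make the first report the opposite of the overall effect. Match organoid size and electroporation efficiency. For each independent electroporation, find the fraction detached, FAK minus control, among all cells, positives and negatives. Accept internal comparisons only if the negatives demonstrably behave alike in both cultures.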